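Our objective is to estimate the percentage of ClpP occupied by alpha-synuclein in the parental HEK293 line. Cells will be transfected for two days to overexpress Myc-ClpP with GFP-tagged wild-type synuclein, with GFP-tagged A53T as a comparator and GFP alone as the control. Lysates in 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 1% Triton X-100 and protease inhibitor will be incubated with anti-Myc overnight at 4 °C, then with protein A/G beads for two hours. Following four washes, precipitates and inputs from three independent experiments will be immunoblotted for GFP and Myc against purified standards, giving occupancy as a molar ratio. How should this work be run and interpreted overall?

The first consideration is whether the measured cells can represent the parental line. Occupancy depends on the concentrations of both partners in the mitochondrial matrix. Transient transfection can raise each many times above its native level, and parental HEK293 cells contain little alpha-synuclein. Excess synuclein can drive binding upward, while excess ClpP can dilute the bound fraction or accumulate as unimported precursor. The resulting error could easily be severalfold or more, and neither purified standards nor the GFP control corrects it.

The second consideration is whether the ratio survives extraction. Triton mixes matrix ClpP with abundant cytosolic synuclein, allowing new complexes to form overnight, whereas dilution and four washes remove weakly bound partners. These effects cannot be assumed to cancel. Mixing lysates from separately transfected cells would reveal binding after lysis, and a signal approaching that from co-transfected cells would undermine an intracellular interpretation.

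As designed, the experiment will measure the GFP-synuclein recovered per Myc-ClpP under overexpression, and will not give percentage occupancy in parental cells. It can support a comparison of wild type with A53T, provided expression is matched and the mixing control is low. For the stated objective, endogenous ClpP should be precipitated from untransfected cells, with and without crosslinking before lysis, using ClpP-knockout cells to define background. Both proteins should be quantified against untagged standards, stating whether the ratio is per ClpP subunit or per tetradecamer. Measuring both proteins first in protease-treated, intact mitochondria would give a useful ceiling on occupancy. Even the endogenous ratio will depend on capture efficiency, and undetectable synuclein should be reported as below the detection limit.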